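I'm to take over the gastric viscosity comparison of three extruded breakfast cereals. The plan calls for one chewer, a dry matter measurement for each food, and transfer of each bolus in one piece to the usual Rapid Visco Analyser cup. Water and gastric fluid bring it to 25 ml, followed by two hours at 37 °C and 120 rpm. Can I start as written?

The words "in one piece" bother me. A gummy mass in thin liquid needn't mix just because it's stirred. With only a smooth wall around it, it can keep pace with the stirrer, probably because nothing stands in its way. My cereal boluses could therefore break up late, and I'd be ranking readings that don't represent the digests, without knowing which way they err.

I'll prepare the cups first. Each gets three vertical plastic baffles, 1 × 1 × 50 mm, at 120° spacing. The standard paddle stays, giving roughly 1 mm of clearance. I'll test the attachment in warm acid, check rotation, and look for a riding lump in a pilot. Viscosities will be comparative only. I'll also log each second and leave the spikes in, since they're probably fragments snagging, and when they die away is a rough guide to disintegration.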